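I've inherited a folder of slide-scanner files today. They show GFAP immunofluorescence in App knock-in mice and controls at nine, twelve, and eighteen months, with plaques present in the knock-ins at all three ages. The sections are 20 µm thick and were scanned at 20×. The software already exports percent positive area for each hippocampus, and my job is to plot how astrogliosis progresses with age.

What would a flat curve mean? Perhaps nothing changes, or perhaps GFAP builds up around plaques while fading between them. If the fading dominates, my knock-ins could even dip below controls. A scanner averages those changes just as any microscope does, so I need a second curve for the clusters.

I'll export masks made at one fixed threshold and keep only large connected objects, without splitting them or filling holes. I can't simply borrow the 1400 µm² cutoff meant for 40 µm sections at 10×. I'll start there, adjust on pilot scans until most solitary cells disappear and visible clusters remain, and then freeze it.

For each mouse, I'll sum areas across sections and calculate 100 × positive area / region area and 100 × retained area / region area. I'll plot both against age for the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare, since these may disagree.

I shouldn't expect a dip, given that labs differ and totals usually rise. I'll see whether my curves diverge, then check overlays and neighboring settings before believing them.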